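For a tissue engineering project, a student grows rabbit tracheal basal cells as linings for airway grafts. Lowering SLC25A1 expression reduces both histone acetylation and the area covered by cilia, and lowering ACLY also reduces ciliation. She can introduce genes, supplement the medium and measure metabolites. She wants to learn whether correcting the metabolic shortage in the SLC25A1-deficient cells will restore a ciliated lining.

Question 1. How should she restore the missing citrate?

She should supply it together with an entry route, expressing SLC13A5 if the cells lack it. She must verify uptake and include a transporter-only control. Rescue may be partial. Comparing equally expressed wild-type and transport-dead SLC25A1 then tests whether export is the function that matters.

Question 2. Why not simply make acetyl-CoA from acetate with ACSS2?

The two sources may not be interchangeable. When human airway cells cannot export enough citrate, this bypass can reduce ciliation further, despite the enzyme's boost to overall acetyl-CoA. She should therefore judge every treatment by early FOXJ1 chromatin and later ciliated area, counting goblet cells too.

Question 3. How can she find out whether that applies to rabbits?

The answer is uncertain, so she should measure background acetate and test ACSS2, acetate, both and neither in normal and deficient cells. Decline in normal cells indicates harm from the bypass itself. Acetate failure, citrate rescue and the ACLY defect together support a need for the citrate route, without proving separate pools.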